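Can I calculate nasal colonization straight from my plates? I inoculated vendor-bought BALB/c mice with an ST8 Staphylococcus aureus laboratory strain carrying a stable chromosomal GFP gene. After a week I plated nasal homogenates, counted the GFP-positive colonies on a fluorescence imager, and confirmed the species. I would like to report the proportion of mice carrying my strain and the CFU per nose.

Yes, you can. Plate counts become ambiguous when species and multilocus sequence type are your only identifiers. Commercial mice can bring their own ST8 S. aureus, which can make a failed inoculation look successful unless you screen each shipment and type more finely. However, you counted GFP-positive colonies, and natural residents lack that gene, so your counts already belong to your strain. Divide the number of mice with fluorescent colonies by the number inoculated, and calculate CFU per nose from the dilution and the fraction of homogenate plated.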